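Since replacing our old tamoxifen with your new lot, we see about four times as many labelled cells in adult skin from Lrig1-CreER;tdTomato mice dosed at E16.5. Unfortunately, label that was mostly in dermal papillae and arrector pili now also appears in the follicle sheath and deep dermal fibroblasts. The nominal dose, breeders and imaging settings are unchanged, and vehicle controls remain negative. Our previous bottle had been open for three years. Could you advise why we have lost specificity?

The likeliest explanation is that the new lot is delivering a higher effective dose, and you are seeing this driver's normal pattern after efficient induction. Tamoxifen is light sensitive, and a bottle open for three years may have lost potency, although we can't confirm that without testing it. Your negative vehicle controls argue against tamoxifen-independent recombination.

Sparse induction marks mainly dermal papillae and arrector pili, while efficient induction also labels the sheath, reticular fibroblasts and occasional Sca1+ cells in the fat. The dermal sheath is an expected descendant of the upper dermal lineage. The origin of the deep fibroblasts is unresolved: they may be weakly expressing cells that now recombine, or descendants that were previously too rarely labelled to notice.

Two other causes are worth checking. The solutions may have differed in concentration, so confirm that both dissolved fully and that both products were the same form, since the citrate salt contains only about two thirds as much tamoxifen by weight as the free base. Embryos dosed too early can also give broader labelling, because the dermal lineages are less restricted, so compare plug and delivery dates.

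If you need the old pattern, we suggest titrating the new lot at your current dose and at a half, a quarter and an eighth of it, ideally with two or more litters each. Include the old material if any remains. Collect some skin at E18.5 to see which cells are labelled initially, then confirm your chosen dose in adults. If a lower dose restores both the old cell numbers and the old pattern, exposure explains the change. If deep label persists at E18.5, try 4-hydroxytamoxifen for a shorter pulse. If it appears only later, it probably reflects normal spread of the lineage. If your conclusions depend on separating the lineages, add a Dlk1-CreER trace at E16.5 to mark the lower one.

Store the powder dry and dark at the labelled temperature, prepare solutions fresh, and avoid pooling cohorts across the two bottles. Once you have settled on a dose, set aside enough of this lot to finish the study.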